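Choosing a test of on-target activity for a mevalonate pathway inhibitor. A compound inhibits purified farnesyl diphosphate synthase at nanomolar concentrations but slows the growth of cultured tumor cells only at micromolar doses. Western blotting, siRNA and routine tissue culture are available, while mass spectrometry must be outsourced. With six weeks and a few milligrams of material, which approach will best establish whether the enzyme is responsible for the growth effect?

Use metabolite rescue, backed by prenylation blots, because rescue links pathway blockade to growth.

1. Run 72 hour dose responses with and without 10 µM geranylgeraniol, 10 µM farnesol or 200 µM mevalonate, using zoledronate as a positive control. Expect rescue by geranylgeraniol, variable rescue by farnesol and none by mevalonate.
2. Blot for unprenylated Rap1A and slower-migrating HDJ2 at 24 to 48 hours. Both appearing at growth-inhibitory doses supports your target, whereas Rap1A alone could reflect a downstream block.
3. Partially knock down the synthase with two independent siRNAs, which should sensitize cells.

This needs about four weeks and a milligram or so. Agreement suggests that poor uptake explains the potency gap, while growth inhibition without prenylation changes or rescue indicates another target. Outsource isopentenyl pyrophosphate measurements only if results conflict.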